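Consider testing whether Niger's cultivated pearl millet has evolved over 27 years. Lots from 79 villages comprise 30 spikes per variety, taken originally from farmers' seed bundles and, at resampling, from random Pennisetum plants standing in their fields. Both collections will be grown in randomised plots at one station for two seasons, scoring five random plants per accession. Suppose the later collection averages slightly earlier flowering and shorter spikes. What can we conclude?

Growing both collections together removes differences due to the trial site and season, but they must also represent the same population before a difference can be read as change over time. Here they were gathered in different ways.

Seed bundles contain spikes that farmers chose for sowing, usually large, well-filled and true to type. Random Pennisetum plants in a field include everything the farmer would have rejected. In Niger, they also commonly include shibras, the weedy forms associated with crossing between cultivated and wild millet. These resemble the crop while young, but tend to flower earlier and bear shorter, shattering spikes. Farmers generally keep them out of their seed bundles.

The later sample is therefore expected to give earlier flowering and shorter spikes even if the crop has not changed at all. The effect need not be tiny. As a rough illustration, if a tenth of the later plants were weedy types flowering ten days earlier with spikes 20 cm shorter, the means would shift by one day and 2 cm. That is just the kind of slight difference in question. Farmers' preference for long spikes would widen the gap further.

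Because these traits are heritable, the sampling difference will persist at the station and recur in both seasons. Covering 79 villages only estimates it more precisely. Scoring shattering and other weedy features, then excluding those plants, would help, but would miss some hybrids and leave the effect of farmers' spike selection. The proper repair is to resample seed bundles of the same varieties in the same villages.

We can conclude that the two collections differ, but not that cultivated pearl millet evolved, because the change in sampling could produce the whole result.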